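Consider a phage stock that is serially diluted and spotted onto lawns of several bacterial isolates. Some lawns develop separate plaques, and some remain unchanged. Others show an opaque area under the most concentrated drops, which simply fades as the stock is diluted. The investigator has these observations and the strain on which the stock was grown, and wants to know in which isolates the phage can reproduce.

A plaque requires both progeny and spread before the lawn matures, whereas a zone can arise without progeny. A zone without plaques therefore neither proves nor excludes replication, and scoring it negative can lose hosts. It follows that progeny must be measured where spread through agar is unnecessary. Infect growing broth cultures at about 0.1 phage per cell, and titrate cell-free samples on the propagation strain at zero and 24 hours. Count the isolate as a host if log10(final titre / starting titre) shows a reproducible rise beyond titration error and any change in phage incubated alone.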